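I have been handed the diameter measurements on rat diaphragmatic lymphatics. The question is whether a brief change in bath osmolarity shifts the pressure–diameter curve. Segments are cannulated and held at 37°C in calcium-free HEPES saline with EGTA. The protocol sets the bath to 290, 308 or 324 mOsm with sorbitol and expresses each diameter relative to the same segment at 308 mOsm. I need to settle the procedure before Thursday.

Sorbitol on lymphatics makes me pause. When the readout is spontaneous contraction frequency, it is a poor osmolyte, because it can slow this tissue by a fifth to a half with no change in osmolarity. Its dose then tracks the variable of interest, and dividing by baseline cannot separate them. For that job I would check my glucose against about 5 mM, equilibrate in non-suppressive glucose alone, and use mannitol for a validated period of roughly 20 minutes.

These segments, however, sit in calcium-free saline with EGTA. They have no spontaneous contractions or active tone, so there is no rhythm for sorbitol to depress. I am measuring how a passive wall stretches, and the protocol can stand.

1. I will make one calcium-free base and divide it three ways, so that salts and glucose are identical.
2. I will measure its osmolarity and add sorbitol, in mM, roughly equal to the target minus that reading. Then I will confirm each bottle on the osmometer and check that the pH is 7.4.
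3. I will mount each segment, check for leaks, and equilibrate at 308 mOsm until it is fully relaxed and its diameter is steady.
4. I will cycle the pressure a few times until the curve repeats, then record the settled diameter at each pressure step.
5. I will switch to one test bath and repeat those steps after a fixed interval. Some segments will get fresh 308 mOsm solution instead, to show any drift.
6. At each pressure I will calculate 100 × (test diameter − baseline diameter) / baseline diameter and compare the groups, allowing for segments that share an animal.

I will report the outcome as a passive mechanical response. The sorbitol solutions can be made up on Wednesday as written.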